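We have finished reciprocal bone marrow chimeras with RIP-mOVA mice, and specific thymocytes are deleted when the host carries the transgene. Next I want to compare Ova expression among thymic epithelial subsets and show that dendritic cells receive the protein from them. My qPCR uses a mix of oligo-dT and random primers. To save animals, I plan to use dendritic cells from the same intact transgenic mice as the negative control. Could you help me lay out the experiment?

The most important change is to take your negatives from nontransgenic littermates. RIP-mOVA dendritic cells are likely to be Ova-positive in your assay, along with other antigen-presenting populations. Signal confined to mature medullary epithelial cells (mTECs) is what RIP-OVAhi gives, and it does not carry over between lines. Your chimeras identify the compartment that drives tolerance, but they cannot tell you where transgene RNA is present.

Begin by sorting the same panel from both genotypes, covering epithelial subsets, B cells, macrophages, and conventional and plasmacytoid dendritic cells. Treat the RNA with DNase and hold most of it back.

Next, run your usual qPCR for Ova, an epithelial marker and a housekeeping gene. Scale both targets to mature mTECs with 2^(−ΔΔCt). Contaminating mTECs should raise the two roughly together, so a large excess of Ova points elsewhere.

Then establish the direction of the RNA. Your primer mix copies antisense transcripts as well as message, which could make an entire population look positive even with empty no-RT wells. Give each sample three tubes containing reverse transcriptase. The first gets the reverse primer and reports sense, the second gets the forward primer and reports antisense, and the third gets no primer and reports self-priming. Move to tagged primers if the third approaches the others.

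Read copy numbers off standard curves and remove the background. For each population, tabulate sense copies, S, and their share of the total, S/(S+A), where A is antisense copies. Cross-check by hybridizing sections for sense Ova alongside lineage markers. You will need to validate the strand assay locally, since antisense is a candidate explanation and real dendritic cell expression remains possible.

Finally, culture sorted dendritic cells with specific T cells and no added peptide. Stimulation demonstrates transfer only for subsets without sense RNA. If none qualifies, consider repeating the test in RIP-OVAhi, remembering that its OVA is secreted whereas yours is membrane-bound.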